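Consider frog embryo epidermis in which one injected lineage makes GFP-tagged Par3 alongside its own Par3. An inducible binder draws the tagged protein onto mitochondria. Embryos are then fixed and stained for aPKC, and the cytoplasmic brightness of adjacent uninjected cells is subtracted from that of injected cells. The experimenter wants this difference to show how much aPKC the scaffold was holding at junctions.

With total aPKC constant, whatever leaves junctions enters the cytoplasm. Write its brightness as C(x,t) = B + R(x,t), where B is baseline, R is released protein, x counts cells from the patch, and t is time since removal.

The subtraction yields R(0,t) − R(1,t). This vanishes if nothing was released, if protein has reattached, or if neighbors responded equally. Native Par3 does not guarantee R = 0, because sudden extraction may destabilize shared complexes. Nulls cannot supply R either, having had time to adapt.

Recovering R therefore requires two choices. First, make t small, since release can fade within an hour: fix immediately, then hourly. Second, find B by measuring equal, membrane-free circles outward in each direction until C flattens to the control level. Calculate R = C − B and average per embryo.

Check the premises with uninduced, induction-only and binder-only embryos, total aPKC, cadherin and actin stains, and a second removal method. Dominance and spread rest on fly Dishevelled alone, so vary the tagged dose and stain for native Par3.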